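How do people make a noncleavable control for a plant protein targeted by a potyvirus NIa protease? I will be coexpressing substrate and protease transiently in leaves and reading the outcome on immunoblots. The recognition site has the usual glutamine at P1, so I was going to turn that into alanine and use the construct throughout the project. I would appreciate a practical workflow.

Make that mutant, but test it before building the project around it. Losing the P1 glutamine does not always stop NIa cleavage. It protects Arabidopsis KAN1 and DUF707 from plum pox protease in vitro, yet Arabidopsis EML2 with the same change is still cut in leaves. An unnoticed failure can make an effect look independent of cleavage.

Put different tags on the two ends of your substrate, as one piece may be almost undetectable. Under your project's leaf conditions, set up four combinations: wild type with active protease, wild type with inactive protease, and the mutant with each. Probe both tags and base your verdict on the cleavage products. Leftover full-length protein is no proof of resistance.

If wild type is cut well and the mutant gives no products, keep the mutant. If it gives products of roughly wild-type size that depend on active protease, the substitution has failed. Your first move then is to change both P2 and P1 to alanine. That may not protect every substrate, so repeat the four combinations and adopt the double mutant if the products are gone.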